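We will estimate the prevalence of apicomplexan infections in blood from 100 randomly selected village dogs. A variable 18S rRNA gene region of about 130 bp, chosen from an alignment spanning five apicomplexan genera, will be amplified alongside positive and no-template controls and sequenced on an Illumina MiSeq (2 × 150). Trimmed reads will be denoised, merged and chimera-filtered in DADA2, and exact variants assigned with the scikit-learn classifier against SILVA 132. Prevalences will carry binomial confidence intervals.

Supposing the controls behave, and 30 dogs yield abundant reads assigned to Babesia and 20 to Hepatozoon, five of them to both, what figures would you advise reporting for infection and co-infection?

Let's imagine our figures proved wrong despite clean controls, and trace back why. We might have misnamed the parasites, since 130 bases can leave close species indistinguishable and a positive control checks only its own sequence. But we are counting genera. To change our totals, the classifier would have to confuse Babesia with something as distant as Hepatozoon, which is unlikely in a variable region. Confusion with the closer Theileria is more conceivable, and we can quickly compare our few dominant variants with curated sequences.

Further back, a heavy infection could outcompete a faint one during PCR, which a single-template control would miss. That would mainly lower our co-infection count. Independence predicts 0.30 × 0.20 × 100, or six dogs, and we found five, so nothing suggests much masking, although faint infections can escape any blood PCR. Could reads have leaked between samples instead? Index misassignment generally gives traces, whereas our positives have abundant reads.

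We should therefore report Babesia in 30% (95% Wilson interval about 22–40%), Hepatozoon in 20% (13–29%) and co-infection in 5% (2–11%). Counting those five dogs once, 45% (36–55%) carry at least one of the two. We would describe these as genus-level prevalences of infection detectable in blood.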